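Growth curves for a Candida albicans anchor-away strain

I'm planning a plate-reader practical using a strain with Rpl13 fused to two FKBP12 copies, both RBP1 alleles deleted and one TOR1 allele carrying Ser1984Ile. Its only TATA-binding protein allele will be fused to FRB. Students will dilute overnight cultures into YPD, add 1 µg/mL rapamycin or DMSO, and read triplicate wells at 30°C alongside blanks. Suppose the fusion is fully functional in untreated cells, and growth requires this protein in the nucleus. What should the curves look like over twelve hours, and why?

Rapamycin normally inhibits Candida by binding Rbp1 and blocking Tor1, so could it stop these cells without any tethering? That would require drug-sensitive TOR signalling, but Rbp1 is absent and Ser1984Ile confers dominant resistance, even with FKBP12 present on the anchor.

The drug will instead link FRB-tagged TATA-binding protein to Rpl13, and ribosomal subunit export will drag it into the cytoplasm. Transcription will collapse, although existing RNA and protein will briefly sustain growth.

After blank subtraction, DMSO wells should show a short lag, exponential growth and probably slowing by twelve hours. Rapamycin wells should rise slightly for roughly one to three hours, then stay nearly flat at a much lower density.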